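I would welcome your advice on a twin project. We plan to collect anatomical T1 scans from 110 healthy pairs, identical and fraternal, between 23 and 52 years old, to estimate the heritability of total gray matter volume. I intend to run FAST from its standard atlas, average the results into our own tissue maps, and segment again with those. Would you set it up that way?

Starting from the standard MNI atlas is common, but it matches manual labels worse than using no priors, and your averages would inherit some of that error.

Run the first pass without priors. Within ten-year age bands, warp the partial volume maps to a band template and average them. Register these to each twin and resegment with `-A` (maps), `-a` (transform) and `-P`, which keeps them in the final classification. Gray matter overlap then exceeds that of either your plan or the prior-free pass. Estimate heritability from those final volumes.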